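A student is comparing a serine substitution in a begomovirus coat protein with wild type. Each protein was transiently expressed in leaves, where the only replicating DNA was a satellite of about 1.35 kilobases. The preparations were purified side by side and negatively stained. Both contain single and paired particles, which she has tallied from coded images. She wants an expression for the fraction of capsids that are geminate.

Observed pairs P comprise geminates G plus doubles D, which are adjacent complete shells, so P = G + D. Doubles arise with full-length DNA, even when the geminate interface is broken, and then only straight, full-width junctions identify G.

Here the satellite is half length. It fits within one isometric shell, and the expected products are singles and true geminates. Thus D is approximately zero and G is approximately P. With I singles, the geminate fraction is P/(P + I). She can use her existing tallies and compare the variant directly with wild type.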